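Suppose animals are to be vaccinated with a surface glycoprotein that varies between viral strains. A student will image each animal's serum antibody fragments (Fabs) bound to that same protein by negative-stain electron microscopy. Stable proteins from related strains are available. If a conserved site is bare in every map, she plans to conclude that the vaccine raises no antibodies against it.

**1. What could her conclusion get wrong?**

It could mistake an unseen response for an absent one. In rabbits immunized with the HIV-1 trimer AMC011, maps on that trimer miss responses to its gp41 subunit that the related AMC009 trimer reveals in some animals. Her protein may or may not behave alike, but if it does, she could dismiss a site that the vaccine really targets.

**2. What should she run before writing?**

She should pick a stable relative that conserves the site, starting with the same genetic subtype and about 85% amino acid similarity. Weak ELISA binding does not disqualify it. She should then image every negative serum on that relative and again on the vaccine protein, with equal Fab input and particle counts. Sampling only a few sera could skip the affected animals, and the repeat shows what a second attempt alone contributes.

**3. How should she act on the outcome?**

If only the relative adds sites, she should map all animals on both. If the repeat adds sites, replicates or more particles come first. If neither does, she keeps the vaccine protein. She reports any site still bare as "not detected with these probes."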